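A microbiologist whose reporter gene dims when bacterial secretion stops would naturally assume that it dims a little when secretion slows. In Yersinia, it need not. The feedback probably engages only after a severe block, so modest inhibitors slip through a screen unnoticed.

Pharmacologists meet something similar in blood vessel muscle. They can remove much of the messenger cyclic AMP without changing its maximal effect on calcium, probably because a small pool of responding enzyme is enough. Both readouts are flat across the range where partial losses occur.

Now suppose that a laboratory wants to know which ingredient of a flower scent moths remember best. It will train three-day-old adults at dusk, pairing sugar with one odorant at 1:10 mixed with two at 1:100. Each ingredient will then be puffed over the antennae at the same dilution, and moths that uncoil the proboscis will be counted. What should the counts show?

Here too, an amount is being judged by whether a switch trips, and all amounts beyond the trip point look alike. Uncoiling stands in for the reporter or the calcium response, and memory for secretion or messenger. The counts may well be nearly equal, inviting the mistaken claim that moths learn every ingredient equally. Honeybees give such ties, probably because strong odours evoke even weak memories. In moths it remains a suspicion.

Because testing at training strength can conceal uneven learning, the laboratory should first offer every ingredient at 1:1000, tenfold below the weakest training level. Separate moths must prove able to learn and distinguish odours that faint. If all ingredients still match the blend, dilute again, and if all responses disappear, try a level between 1:100 and 1:1000.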